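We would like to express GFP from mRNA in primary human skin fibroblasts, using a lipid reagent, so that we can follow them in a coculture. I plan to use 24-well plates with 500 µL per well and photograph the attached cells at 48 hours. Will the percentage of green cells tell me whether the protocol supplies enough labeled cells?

That percentage could make a badly depleted culture look like a success, because it leaves out cells that died and detached. In sensitive human cancer lines, plasmid lipofection can kill more than half the cells, much of it by caspase-dependent apoptosis. The caspase inhibitor Q-VD-OPh is known to help in HeLa and AsPC-1. You have both primary cells and RNA, so treat that as a reason to run a small comparison first.

Give three wells 1 µL each of 50 mM Q-VD-OPh in DMSO, for a final 100 µM, and give three others 1 µL of DMSO. Add the complexes 20 minutes later, and maintain both treatments through any medium change. Keep untransfected wells as a baseline.

At 48 hours, pool each well's floating and attached cells, count them, and measure dye exclusion and GFP. Calculate living, labeled cells as total count × fraction viable × fraction of viable cells expressing GFP.

Adopt the inhibitor if that number rises. Otherwise, make less mRNA or lipid your next adjustment.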